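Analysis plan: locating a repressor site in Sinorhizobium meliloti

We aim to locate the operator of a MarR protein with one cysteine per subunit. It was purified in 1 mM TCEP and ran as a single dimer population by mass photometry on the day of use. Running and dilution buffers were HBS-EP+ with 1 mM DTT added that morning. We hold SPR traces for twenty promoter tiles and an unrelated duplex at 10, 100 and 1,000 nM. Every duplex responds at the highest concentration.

Responses across a whole promoter can arise when a cysteine-containing repressor oxidizes in buffer lacking reductant, probably because disulfides join its dimers. Our protein had fresh DTT throughout the assay and was dimeric that day. We will therefore treat the widespread signal as ordinary nonspecific binding and analyze the existing traces directly.

For each injection, we will take the reference-subtracted response shortly before the end. We will report it as a percentage of the capacity for one dimer, calculated as captured DNA response × (dimer mass/probe mass) × 0.78. This corrects for unequal DNA loading.

Tiles will be ranked against the unrelated duplex at each concentration, with most weight given to concentrations at which that control stays near baseline. Adjacent positive tiles will take priority, since their overlap may contain the site.

If no tile separates from the control, we will repeat with more salt or with competitor DNA, keeping the other buffer components unchanged. Candidate tiles will then be trimmed from each end and aligned to establish the operator boundaries.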